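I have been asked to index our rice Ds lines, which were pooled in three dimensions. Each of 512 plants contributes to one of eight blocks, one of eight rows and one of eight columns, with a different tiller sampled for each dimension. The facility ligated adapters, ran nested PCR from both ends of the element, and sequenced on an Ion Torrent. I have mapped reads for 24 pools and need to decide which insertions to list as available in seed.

The third axis and the sequencer do not change the underlying chemistry. Every flank has gone through dozens of cycles at its own efficiency, so a real insertion may be abundant at one end and invisible at the other. A rule asking for paired ends, or for depth resembling other insertions, would mostly select for easy amplification.

I can expect a junction to perform similarly in all three of its pools. Separate tillers make a late somatic event unlikely to appear in all three, so that is my evidence.

I will bring both orientations to one coordinate, allowing for the eight-base Ds duplication, and add their reads. After scaling each pool to the mean library total, I will set a low cutoff from background in unrelated pools. A site above it in exactly one block, row and column gets listed, whichever end supplied the reads. Single-axis sites are probably somatic.

I don't know how lopsided this protocol is, so I will tabulate end ratios among three-axis calls. Seedlings from weak and one-ended lines will test inheritance.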